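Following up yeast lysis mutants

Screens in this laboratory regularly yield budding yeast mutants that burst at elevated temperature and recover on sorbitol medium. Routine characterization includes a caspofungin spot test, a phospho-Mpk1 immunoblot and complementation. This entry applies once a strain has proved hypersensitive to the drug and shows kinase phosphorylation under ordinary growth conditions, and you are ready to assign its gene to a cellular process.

A quick verdict of "weak wall" may be backwards. Glycerol buildup produces the same symptoms by raising turgor against a wall that the cell has strengthened. Record only "constitutive wall stress" until you finish these steps.

1. Review the blot. A strain unable to activate Mpk1 needs its signaling examined first.

2. Time wall digestion beside wild type. Adjust washed log-phase cells to an A600 of about 0.7 in water, supply 150 µg/ml Zymolyase 20T and record A600(t)/A600(0). Omit enzyme from parallel tubes to account for osmotic shock.

3. Quantify glycerol inside unstressed cells, since stress itself can change the level. Divide by culture density, and use fps1Δ, which lacks the export channel, to show that the assay detects accumulation.

4. Eliminate GPD1 and GPD2 together, because either remaining gene may sustain lysis. Reassess bursting, Mpk1 activation and caspofungin tolerance. Consider homozygous diploids for their stronger lysis and fewer suppressors.

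5. Read the results jointly. Easy digestion, ordinary glycerol and unchanged symptoms favor wall biogenesis. Resistant walls, surplus glycerol and relieved symptoms favor glycerol homeostasis. Leave conflicts unresolved, since Zymolyase does not measure mechanical strength and remodeled defective walls may resist it.

6. For glycerol-dependent strains, add fps1Δ to separate excess synthesis from failed export. Find a semi-permissive temperature near 34.5°C. Growth worse than that of fps1Δ alone suggests overproduction, while no added defect suggests impaired Fps1.

7. Verify export directly by measuring labeled glycerol released upon hypo-osmotic shock. Express it relative to the amount loaded, as channel mutants take up less. Multicopy FPS1 suppression and tolerance of 5–10 mM arsenite, which enters by this channel, add support. Protein level is no guide, because poorly working Fps1 can pile up.

8. State the limits in your report. These assays infer pressure without measuring it, and how widely the explanation applies across backgrounds is unknown, so use isogenic controls throughout.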